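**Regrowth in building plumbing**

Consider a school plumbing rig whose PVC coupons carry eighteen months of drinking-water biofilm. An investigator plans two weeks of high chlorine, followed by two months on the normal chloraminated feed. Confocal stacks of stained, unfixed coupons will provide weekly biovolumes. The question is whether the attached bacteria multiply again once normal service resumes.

Cells can rebound without a matching rise in biovolume, and large clusters can look hollow. The evidence comes from a single chloraminated supply. Dye may fail to enter the clusters, or matrix may rebuild more slowly than cells, but neither explanation is proven.

Each coupon should therefore supply two pieces. One is imaged, while the other is stripped by sonication and scraping in filtered, dechlorinated water. Assay this suspension for intracellular ATP and, by flow cytometry, total and intact cells. Judge regrowth from these values per unit area.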